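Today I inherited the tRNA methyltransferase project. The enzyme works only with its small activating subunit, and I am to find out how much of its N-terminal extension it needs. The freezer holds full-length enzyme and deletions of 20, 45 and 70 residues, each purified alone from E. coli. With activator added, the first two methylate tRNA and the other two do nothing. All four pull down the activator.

I should co-express all four constructs with the activator before calling any residues essential. The activator may cover a sticky surface, and a deletion made without that protection could be spoiled yet still bind. Neither the pull-downs nor the working full-length mixture excludes this, since the extension might be what lets intact enzyme recover.

I will tag the C-terminus, capture each complex, remove aggregates by gel filtration and quantify both subunits on a calibrated gel. Then I will assay co-expressed and mixed preparations at equal enzyme concentration, adding activator until rates plateau. Activator alone and a co-expressed dead mutant will reveal contaminating activity. Each initial rate gets divided by the full-length rate from the same route.

If the two inactive deletions work after co-expression, the missing residues are unnecessary for catalysis and probably help assembly. If they stay dead as soluble, unaggregated complexes, the requirement is probably real. Evidence for such rescue is thin, so my own comparison must decide. Either way, the extension could still matter in cells.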